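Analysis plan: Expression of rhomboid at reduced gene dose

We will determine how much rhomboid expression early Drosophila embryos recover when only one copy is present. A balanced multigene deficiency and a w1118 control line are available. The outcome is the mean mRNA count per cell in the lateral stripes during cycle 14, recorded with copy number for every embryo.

The primary comparison will use one-copy embryos from deficiency fathers and two-copy controls, all with w1118 mothers. Carrier mothers could inflate zygotic expression through altered eggs, making incomplete recovery seem total. Because that effect is untested for this deficiency, we will run the reverse cross concurrently. For each direction, we will calculate R, the ratio of one-copy to two-copy means, and compensation, 2R − 1. Bootstrapping embryos will give intervals for the ratios and their difference. Both will be reported, and the primary comparison will govern our conclusion if they diverge.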